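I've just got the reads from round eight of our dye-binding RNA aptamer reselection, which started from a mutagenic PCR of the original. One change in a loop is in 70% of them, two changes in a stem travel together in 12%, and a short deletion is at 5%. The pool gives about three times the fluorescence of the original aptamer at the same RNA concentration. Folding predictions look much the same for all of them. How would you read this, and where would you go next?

The reselection has worked, and the loop change is your likeliest source of the gain. The stem changes may preserve a base pair or simply share an ancestor. Abundance reflects starting frequency, binding and amplification, though, so a rarer variant could be brightest. Similar predictions mean little, since they miss tertiary and dye contacts.

1. Make the original, all three variants, and the loop change combined with each of the other two.
2. Refold them identically and titrate dye against about 50 nM RNA, subtracting dye-only blanks. This separates tighter binding from higher fluorescence at saturation.
3. Test the best at your working temperature and magnesium concentration, and split the stem pair if it helps.

If none matches the pool, sequence an earlier round and test the variants rising fastest. Include the unselected pool, since a change can already be common after mutagenic PCR.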